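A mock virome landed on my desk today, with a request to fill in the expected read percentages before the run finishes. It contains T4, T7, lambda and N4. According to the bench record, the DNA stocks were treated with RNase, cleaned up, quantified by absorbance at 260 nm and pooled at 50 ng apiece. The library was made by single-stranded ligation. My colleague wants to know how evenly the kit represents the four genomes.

A rushed answer that tripled T4's contribution would put its target at 50% and make an even library look as though it had lost half its T4. That adjustment belongs to pools measured by dye. Qubit seems to see only about a third of T4's glucosylated, hydroxymethylated DNA, so people pipette too much, and single-stranded ligation carries the surplus into the reads.

These masses came from absorbance on cleaned stocks. No dye reading determined any volume, so I have no hidden surplus to allow for. I will use the ordinary calculation, each mass divided by the total, which gives 50/200, or 25% per genome. Read shares follow mass, so I do not need genome lengths either.

When the data arrive, I will divide each observed share of mapped reads by 25% and report the result as relative recovery. If T4 comes in somewhat low, that could be a real library penalty, which is just what my colleague is asking about. I would want replicate libraries before making much of a small difference.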